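Dear Mira,

Glancing at a blank blot, you might decide that the protein p53 resists oxidation by peroxide. But cells raised in abundant glucose can hide the effect, probably by undoing the bonds as they form. Moving them into buffer for the exposure doesn't help, whereas growing and treating them in low glucose does.

Likewise, fluorescence from frozen and thawed cereal leaves predicts winter survival better after weeks of natural frost than just after hardening, possibly because the membranes need that experience. The leaves look sound either way. In both examples, something decisive happens before the test begins.

That brings me to your proposal.

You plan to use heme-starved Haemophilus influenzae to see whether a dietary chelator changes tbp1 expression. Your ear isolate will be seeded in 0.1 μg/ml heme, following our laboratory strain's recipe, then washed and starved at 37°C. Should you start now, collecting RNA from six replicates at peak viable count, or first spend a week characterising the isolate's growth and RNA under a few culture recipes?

The first option chooses the sampling moment carefully but borrows the preparation. Cells arrive with whatever reserves their preparation allowed, and no wash evens that out. Your seed heme stands where the glucose and frost stood, although the cure differs, since you may need to feed more generously. If your isolate is sensitive, noise could persuade you that the chelator does nothing.

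Take the week. In sensitive strains, RNA can already defeat Q-PCR at the top of the growth curve, probably because heme runs short before plates reveal it. Seed for two hours at several concentrations, including 0.1 and 2 μg/ml, and count half-hourly until well past your last sample. Even a repeatable loss of only a third should make you distrust the peak sample as well. Adopt the lowest concentration that maintains counts, reproducible RNA and clear regulation, expecting about 2 μg/ml if the isolate proves sensitive.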